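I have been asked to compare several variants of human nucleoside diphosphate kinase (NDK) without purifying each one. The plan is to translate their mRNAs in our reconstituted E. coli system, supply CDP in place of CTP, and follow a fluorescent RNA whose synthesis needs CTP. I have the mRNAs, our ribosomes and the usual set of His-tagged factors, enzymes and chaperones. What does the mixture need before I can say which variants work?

First, I will leave out trigger factor along with the purified NDK. Trigger factor prepared from E. coli can keep high NDK activity through purification that cleans other proteins, and translation does not require it. Dropping only the NDK stock could make a dead variant look active, since a 0.1% impurity in a micromolar component is nanomolar enzyme.

The other stocks need attention too. I will run each tagged protein through two successive affinity columns, starting with high salt and nonionic detergent in the wash. I will pellet the ribosomes twice through buffer containing 0.33 M KCl and 1% Triton X-100, then exchange them into low salt.

This advice rests on one laboratory's preparations, so I should test mine before and after cleaning. I can incubate each with ADP and CTP and measure ATP, with a control lacking CTP to reveal myokinase. The final fluorescence should depend on adding active NDK mRNA.

Yield will probably fall, so I will save some less purified mixture for expression gels. Any variant needing trigger factor gets only a batch shown to be clean.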